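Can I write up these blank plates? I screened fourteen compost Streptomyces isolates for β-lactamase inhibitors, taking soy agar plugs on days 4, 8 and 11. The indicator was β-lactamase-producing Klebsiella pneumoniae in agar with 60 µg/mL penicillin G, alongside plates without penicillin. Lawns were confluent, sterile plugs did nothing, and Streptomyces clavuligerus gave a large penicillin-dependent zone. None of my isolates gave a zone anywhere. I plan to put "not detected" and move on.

Yes, go ahead. Blank plates deserve a retest when the screen used only the customary 6 µg/mL penicillin G. Weak inhibitors can be missed there however good the S. clavuligerus zone looks, probably because the remaining enzyme copes with so little drug. Your plates already contained 60 µg/mL and supported an even lawn, so that concern does not apply. Write "not detected," and state the soy agar, the three culture ages and the penicillin doses, since the result describes those conditions. You have no need to repeat the screen.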